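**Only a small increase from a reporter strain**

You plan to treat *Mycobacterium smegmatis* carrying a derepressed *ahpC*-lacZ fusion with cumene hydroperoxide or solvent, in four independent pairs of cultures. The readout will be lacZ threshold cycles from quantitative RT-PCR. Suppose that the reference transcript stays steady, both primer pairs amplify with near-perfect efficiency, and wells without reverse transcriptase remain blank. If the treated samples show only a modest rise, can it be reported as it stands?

A threshold cycle from reverse-transcribed RNA reflects how much transcript was present at harvest. It does not depend on whether the cell translated that transcript or whether the resulting enzyme works.

That matters because this strain can mislead when it is read by β-galactosidase activity. In *M. smegmatis* exposed to cumene hydroperoxide, activity from the *ahpC* reporter understates the mRNA response, and the derepressed version shows a slight fall in activity alongside a small gain in mRNA. Anyone using the enzyme to quantify oxidant induction must first show that it survives the agent in an extract and tracks the transcript in intact cells.

Here the readout is already RNA. Enzyme damage and sluggish translation are both only proposed explanations for the shortfall, but either would act after the step you are measuring. Your steady reference, efficient primers and clean DNA controls support the ordinary calculation.

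**Action**

1. Average the technical replicates for each transcript in each sample.
2. Subtract the reference threshold cycle from the lacZ threshold cycle to obtain ΔCt.
3. For each pair of cultures, subtract the treated ΔCt from the solvent ΔCt. This is the log2 fold change.
4. Calculate the mean and confidence interval of the four differences, counting cultures rather than wells as replicates.
5. Raise 2 to the power of the mean and of each interval limit. A difference of one cycle, for example, corresponds to a doubling.
6. Describe the result as a change in lacZ mRNA. If the interval includes one, say that an increase was not resolved.

A small rise is in keeping with a promoter that is highly active before treatment. It needs no upward correction and no supporting enzyme test. Report the fold change and its interval as calculated.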